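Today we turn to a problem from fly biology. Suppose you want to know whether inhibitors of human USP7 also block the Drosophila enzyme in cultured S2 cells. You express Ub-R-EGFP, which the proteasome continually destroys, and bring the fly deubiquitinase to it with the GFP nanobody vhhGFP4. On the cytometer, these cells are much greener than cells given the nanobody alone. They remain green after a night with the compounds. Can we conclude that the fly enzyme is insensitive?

We cannot, because we have not shown that the green depends on catalysis. A tightly tethered deubiquitinase can rescue this reporter almost fully even when its active site is dead. The nanobody alone rescues less, so that control understates the background. A perfect inhibitor could therefore leave your cells bright.

The remedy is to loosen the grip. Change the arginine just before the nanobody's conserved framework 2 tryptophan to glutamine, a substitution called R35Q. This should remove most of the passive protection while still delivering enzyme to the reporter. Build nanobody–mCherry fusions carrying active enzyme, dead enzyme and no enzyme, and compare their green signals at equal mCherry. You want the active fusion bright and both controls dim. If the dead one still glows, try E103Q instead. Do not combine the mutations, or you will lose useful recruitment.

Support for this approach comes from truncated USP7 and USP28 in human 293T cells, so you must establish that separation in fly cells yourself. Only then should you titrate the compounds and ask about species differences.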